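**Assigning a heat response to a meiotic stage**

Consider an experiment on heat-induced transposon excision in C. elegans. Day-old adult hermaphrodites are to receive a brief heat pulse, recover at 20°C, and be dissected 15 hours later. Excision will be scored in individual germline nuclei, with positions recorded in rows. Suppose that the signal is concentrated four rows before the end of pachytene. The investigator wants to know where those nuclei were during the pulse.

The telling detail is that these nuclei spent their recovery in the later part of pachytene. Movement declines from about 1.2 rows per hour on leaving the transition zone to 0.8 from mid-pachytene and 0.57 in late pachytene. The traditional one row per hour would place them 19 rows from the end during the pulse, overstating their travel by about half.

Rates for worms held at 20°C may not carry over after heating, so check them in animals given the same pulse. Photoconvert rows 19–21 before pachytene's end, where rows narrow to two nuclei, at 405 nm in at least five Dendra2::H2B gonads. Recount from that end after 10 hours. Unless the bands move about eight rows, substitute the observed rate and also measure late pachytene.

The first calculation to try uses the mid-to-late pachytene average of 0.68 rows per hour:

Starting row = scored row + rate × hours = 4 + 0.68 × 15 ≈ 14.

Assign the stage by examining row 14 from the end in gonads fixed at the age of the pulse.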